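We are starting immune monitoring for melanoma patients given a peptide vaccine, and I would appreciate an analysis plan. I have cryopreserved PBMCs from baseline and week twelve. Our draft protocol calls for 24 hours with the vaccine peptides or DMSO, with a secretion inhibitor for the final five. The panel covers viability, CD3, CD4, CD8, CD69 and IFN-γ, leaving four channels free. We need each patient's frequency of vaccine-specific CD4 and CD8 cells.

The most useful change is to shorten the culture. Given a full day, IFN-γ released by true responders can switch on mucosal-associated invariant T (MAIT), γδ and NK cells, which may then outnumber them among IFN-γ+ events. DMSO wells have no peptide response to trigger this, so subtraction leaves it in. Requiring CD69 fails because bystanders upregulate it as well. Your CD8 result is most exposed, since most MAIT cells carry CD8.

1. Stimulate both visits for about eight hours. If scheduling forces you to keep 24, treat steps 4 and 5 as mandatory.
2. Put TCRγδ, Vα7.2 and CD161 in three free channels. The fourth can take Vα24-Jα18 if you also want to remove the rarer invariant NKT cells.
3. Gate live, single CD3+ lymphocytes, leaving NK cells behind.
4. Remove TCRγδ+ cells.
5. Remove cells that are both Vα7.2+ and CD161-high. Excluding on either marker alone would sacrifice conventional cells. An MR1/5-OP-RU tetramer is an alternative.
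6. Draw CD4 and CD8 gates on what remains, and gate IFN-γ within each.
7. Calculate 100 × IFN-γ+ cells ÷ conventional parent cells, then subtract the identically gated DMSO percentage for that patient and visit.
8. Backgate all IFN-γ+ events by lineage, and compare each patient's result with and without exclusions.
9. Confirm that peptide and DMSO wells have similar MAIT frequencies. A drop with peptide could mean that cells have downregulated their markers and entered your conventional gate.

This behaviour is known from SARS-CoV-2 spike responses. It is plausible with tumour peptides, but its size and onset need checking, so first compare eight and 24 hours in several patients. If the source of the signal stays unclear, add blocking anti-CD119, against IFN-γ receptor 1, at 10 μg/ml before the peptides, with an isotype control alongside. Bystander IFN-γ should decrease while the conventional response remains.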